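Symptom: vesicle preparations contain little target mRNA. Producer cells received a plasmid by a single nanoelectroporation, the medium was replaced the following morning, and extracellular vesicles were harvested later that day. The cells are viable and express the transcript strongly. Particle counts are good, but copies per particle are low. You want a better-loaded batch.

Assay the medium you have been discarding. Vesicle mRNA can peak around 8 hours, before particle release does, then fall despite strong cellular expression. Collect and replace medium every 4 hours from poration through 32 hours. In each small-vesicle isolate, measure particles and transcript copies, using DNase and controls without reverse transcriptase. Pool from time zero, tracking summed copies divided by summed particles, and stop when intervals add many particles but few copies. Try 0–16 hours initially, but trust your own measurements, since evidence for these timings is narrow.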